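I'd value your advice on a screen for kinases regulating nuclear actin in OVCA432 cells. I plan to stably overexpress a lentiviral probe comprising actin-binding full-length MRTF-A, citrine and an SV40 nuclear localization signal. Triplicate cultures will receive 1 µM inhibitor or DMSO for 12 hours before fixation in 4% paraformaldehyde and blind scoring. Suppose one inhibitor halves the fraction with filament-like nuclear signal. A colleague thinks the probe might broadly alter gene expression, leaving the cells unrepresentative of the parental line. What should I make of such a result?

Let's list what we are putting into these cells and what each part does. Citrine, lentiviral delivery, dilute DMSO and fixation are shared by both groups and are unlikely to create a twofold difference. The part that needs attention is full-length MRTF-A.

With an inert binding domain, we might regard our colleague's concern as a general caveat. But MRTF-A is a potent coactivator of serum response factor, or SRF, normally restrained by binding monomeric actin, which favours its export and suppresses its activity. We are overexpressing it, with its activation domain intact, and adding a signal that drives it into the nucleus. Its targets include actin itself and many cytoskeletal regulators. We should therefore expect sustained changes in the very system we want to measure. The DMSO control shares that altered state, so it cannot tell us how parental cells would behave. Twelve hours is also ample for an inhibitor to act by reducing this artificial transcriptional drive.

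Next we ask what the probe binds. Its RPEL motifs bind actin monomers, so it is not a filament stain, and excess probe may itself shift the monomer pool. Filament-like citrine could reflect MRTF-A assemblies or association with chromatin. Because phosphorylation regulates MRTF-A localization and actin binding, a kinase inhibitor could halve that pattern by acting on the probe alone.

So our colleague is very likely right, and the result would show only that the inhibitor changes an MRTF-A pattern in an engineered, probably SRF-activated line. It would not yet identify a kinase regulating nuclear actin in OVCA432. We should screen with a weakly expressed nuclear actin chromobody instead, compare SRF targets such as ACTA2, TAGLN and CCN2 with parental cells, and confirm hits by phalloidin staining and confocal sectioning of unmodified cells. A second inhibitor or knockdown would then establish which kinase is responsible.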